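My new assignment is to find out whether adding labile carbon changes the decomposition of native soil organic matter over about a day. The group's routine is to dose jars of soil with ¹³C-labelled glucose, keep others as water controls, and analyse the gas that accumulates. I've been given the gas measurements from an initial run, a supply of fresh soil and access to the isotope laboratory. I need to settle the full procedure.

If we only cared about short-term native carbon loss, gas would suffice. For decomposition, it could mislead me about the direction itself. Microbes can shift their respiration to glucose while breaking down organic matter for nitrogen, so native CO₂ falls as gross mineralisation rises severalfold. I need ¹⁵N pool dilution running in parallel. Net ammonium change won't do, because uptake masks production.

1. I'll choose several doses across roughly 20–1,300 mg glucose per kg soil and pilot the highest, shortening the interval if ammonium becomes unmeasurable.
2. For each treatment and replicate, controls included, I'll prepare one gas jar and three extraction jars at equal moisture.
3. Gas jars get ¹³C-glucose or water, with CO₂ and ¹³C measured at 4 and 24 hours.
4. Extraction jars get the same, plus thoroughly mixed ¹⁵NH₄Cl (99 atom%, about 3 mg N/kg). A larger addition could weaken the response.
5. Immediately, at 4 hours and at 24 hours, I'll extract one set, shaking 10 g soil in 50 mL of 1 M KCl for an hour and filtering.
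6. I'll diffuse the ammonium onto acid traps with MgO for about three days, then measure its amount and ¹⁵N.

Taking A as atom% ¹³C:

Native CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Taking M as ammonium-N per soil mass, E as its ¹⁵N atom% excess and t as time:

Gross mineralisation = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) if M stays constant.

I'll report amended minus control for each flux and interpret them together. Agreement strengthens the verdict. Suppressed respiration with stimulated mineralisation is decoupling, and I mustn't read it as slower decomposition.

The calculation assumes steady rates and no return of immobilised label, so I'll stop at a day and compare intervals. The evidence base is small, and nitrogen-rich soils may respond little, which my pilot can check. Extra ammonium might also come from microbial turnover or selective feeding on nitrogen-rich compounds. Neither flux tells me about long-term carbon storage.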